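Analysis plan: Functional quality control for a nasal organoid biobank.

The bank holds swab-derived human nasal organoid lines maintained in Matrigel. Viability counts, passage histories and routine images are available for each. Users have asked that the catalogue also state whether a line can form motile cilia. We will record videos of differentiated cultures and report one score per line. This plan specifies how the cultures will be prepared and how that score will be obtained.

Lines will be graded after a lumen-opening step. Lung organoids are already hollow and can enter differentiation medium directly, but most nasal organoids remain solid, which probably denies their inward-facing cilia room. A direct switch could therefore cause us to reject capable lines.

1. We will expand each line for about ten days after passage. At that point, designated day 0, we will record the hollow fraction and lumen diameters.
2. Cultures will then receive Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin stocks at 1% each, replaced on day 2. No growth factors, DAPT or other inhibitors will be present.
3. On day 4, we will repeat both baseline measurements. Each should have risen, and vigorous growth will not substitute for this check.
4. Cultures will move that day into complete PneumaCult-ALI, containing its supplements, heparin and hydrocortisone, with 10 µM DAPT. Medium will be changed every two days.
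5. Beating is expected on days 10–14. We will film luminal edges at about 400× on day 14 for every line.
6. The score will be the number of beating organoids divided by all organoids examined, including solid ones.
7. Differentiation will be confirmed by increased FOXJ1 and SNTN expression relative to expanding cultures.
8. Low scores will prompt a review of lumens before any extension of DAPT. Persistently solid lines will be retested with several pretreatment lengths against a direct switch, with those other lengths marked as unvalidated.

Support for pretreatment comes from qualitative observations, and experience elsewhere is mixed. We will therefore check its benefit using directly switched sister wells before adopting it throughout the bank. Catalogue entries will describe the preparation and note that its effect on beat frequency is unknown. Scores will not be pooled with Transwell results, since monolayers retain fewer basal cells.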